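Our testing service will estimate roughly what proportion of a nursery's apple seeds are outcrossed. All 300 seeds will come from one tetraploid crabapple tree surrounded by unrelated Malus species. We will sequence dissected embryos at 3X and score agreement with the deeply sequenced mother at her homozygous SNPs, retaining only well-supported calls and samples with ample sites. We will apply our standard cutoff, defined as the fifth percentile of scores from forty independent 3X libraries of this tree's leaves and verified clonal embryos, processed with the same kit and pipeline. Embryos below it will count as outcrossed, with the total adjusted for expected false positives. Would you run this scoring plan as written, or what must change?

The cutoff is only useful if a non-outcrossed embryo scores like the reference libraries. Here they share the tree, depth, kit and pipeline, so sequencing error, mismapping and mistakes in the maternal genotype should affect both similarly. Tissue could have been a systematic difference, but the reference includes verified clonal embryos, and dissection limits carryover from seed coat and endosperm.

Selfed embryos are absent from the reference, which would matter if the score included the mother's heterozygous sites. Where she is truly homozygous, however, selfing and apomixis both return her allele, so both properly count as not outcrossed. A tetraploid site carrying one alternative copy can be mistaken for homozygous, but deep maternal sequencing makes that uncommon.

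The more serious question is sensitivity, which maternal controls cannot establish. At 3X a paternal allele will often go unseen, especially if an unreduced egg leaves it as one copy in five. Even then, three reads include it about half the time, and include it at least twice about a tenth of the time. Strict calling will therefore lose much of the evidence at individual sites, but pollen from unrelated species should differ at a great many. With ample sites and errors filtered, the accumulated mismatches should put hybrids well below the clonal range. Close relatives would be harder fathers to detect, but they are not the neighbours described.

A fifth percentile cutoff deliberately misclassifies about one non-outcrossed embryo in twenty, and the plan corrects for that. Estimating it from forty libraries leaves a few percentage points of uncertainty, comparable to the sampling error from 300 seeds and acceptable for a rough proportion.

Run the scoring plan as written. I am reasonably confident that it will give a sound rough estimate of the outcrossed proportion of this tree's seeds.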